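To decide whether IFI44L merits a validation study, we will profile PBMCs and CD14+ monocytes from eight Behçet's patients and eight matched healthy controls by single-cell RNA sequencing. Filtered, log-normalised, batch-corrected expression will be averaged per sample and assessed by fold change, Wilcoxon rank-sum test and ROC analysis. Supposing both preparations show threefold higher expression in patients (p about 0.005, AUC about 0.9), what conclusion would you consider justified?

Averaging expression per sample makes each person the unit of analysis, so thousands of cells cannot inflate the significance. The Wilcoxon test and the AUC then both work on ranks. With eight people per group there are 64 patient–control pairs, and an AUC of 0.9 means that the patient is higher in about 58.

Could one unusual patient be responsible in so small a study? An extreme value could inflate the mean fold change, but that person contributes only eight pairs. Removing the highest patient would leave about 50 of 56 pairs favouring patients, an AUC of roughly 0.89. The elevation must therefore be shared by most of the group.

You would be justified in concluding that IFI44L expression is higher in these Behçet's patients than in matched healthy controls, and that it merits validation. Finding it in purified monocytes also indicates that the rise goes beyond a change in the monocyte share of PBMCs. Proceed to a larger, independent cohort, which will give firmer estimates of the fold change and AUC.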